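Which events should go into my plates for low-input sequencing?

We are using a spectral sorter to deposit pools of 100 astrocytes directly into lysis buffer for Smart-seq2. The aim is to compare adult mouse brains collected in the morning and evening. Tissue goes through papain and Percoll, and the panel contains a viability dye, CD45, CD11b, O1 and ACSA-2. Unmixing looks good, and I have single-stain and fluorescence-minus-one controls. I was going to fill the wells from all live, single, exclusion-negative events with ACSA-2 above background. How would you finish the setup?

Fill the wells from the ACSA-2-high population only. Good unmixing tells you that a dim signal is real, but it cannot tell you that the event is an astrocyte. Between background and the bright cells sits an intermediate population that contributes neuronal as well as endothelial RNA. Each well is a small bulk sample, so you cannot remove those events after lysis.

It is tempting to assume that dissociation has already disposed of the neurons. Yet a fragment can contain transcripts and still look like a viable singlet. Whether the neuronal RNA actually comes from fragments or intact cells is unsettled, but it gets through the gates you describe.

Here is the order I would work in.

1. Select viable singlets and exclude CD45, CD11b and O1 as planned, since myeloid cells and oligodendrocytes can pick up ACSA-2 staining.
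2. On the unmixed ACSA-2 axis, make one gate for bright events and another for intermediate events.
3. Examine both on forward versus side scatter. Their patterns differ, which helps you decide where the bright gate should start.
4. Sort trial material from the bright gate and from both gates combined, and reserve some unsorted suspension.
5. Compare Slc1a2, Snap25, Syt1, Pecam1 and Tie1 by qPCR. If neuronal or vascular transcripts are not well depleted in the bright sample, make its gate stricter.
6. Deposit bright events using the same criteria morning and evening, after checking that staining is comparable at both times.
7. Review each library in log2 transcripts per million. Astrocyte markers should dominate, with neuronal and endothelial markers, Mog, Pdgfra and Pdgfrb all very low.

With only 100 events per well, you can afford the reduced yield, although you may miss astrocytes that really are dim. The evidence covers few markers and supplies no expected contamination level, so do not skip the trial sort.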